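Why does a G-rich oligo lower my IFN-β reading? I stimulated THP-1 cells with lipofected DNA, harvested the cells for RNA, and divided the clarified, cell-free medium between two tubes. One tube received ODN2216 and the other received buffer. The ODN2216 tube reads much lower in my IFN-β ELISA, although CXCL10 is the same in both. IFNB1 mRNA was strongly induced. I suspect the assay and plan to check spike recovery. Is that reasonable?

**Best answer:** Yes, check the assay. When living monocytes are transfected with this kind of DNA, low interferon despite abundant mRNA can reflect a global translational shutdown. CXCL10 can escape it, so translation then needs direct measurement. Your oligo was added after the cells were removed, however, and cannot have changed what they synthesized. Add a known amount of recombinant IFN-β to medium with and without oligo, subtract each unspiked reading, and divide by the amount added. Poor recovery with oligo, improving on dilution, would support interference with the ELISA.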